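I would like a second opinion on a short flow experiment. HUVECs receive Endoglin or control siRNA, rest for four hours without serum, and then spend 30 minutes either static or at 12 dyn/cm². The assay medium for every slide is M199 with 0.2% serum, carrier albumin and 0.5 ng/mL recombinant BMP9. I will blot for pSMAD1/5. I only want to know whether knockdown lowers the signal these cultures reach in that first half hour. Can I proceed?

Yes, your design suits that question. Brief assays in low serum become misleading when serum is the sole source of BMP9 and BMP10. Ligand is then so scarce that a co-receptor which helps capture it can seem indispensable. Your medium, however, contains 500 pg/mL of added BMP9. That is about ten times the half-maximal concentration for ALK1 and reaches the lower end of the circulating range, so that shortage is absent.

Run the four groups as planned. Confirm Endoglin depletion, use equally confluent monolayers, and give static and flow slides the assay medium for the same length of time. Lyse promptly on ice with phosphatase inhibitors, normalize pSMAD1/5 to total SMAD1, and repeat with independent transfections.

Compare knockdown with control under flow, and make the same comparison at rest. BMP9 will raise the static signal, so the further rise with shear may be modest. Whether you find a reduction or no detectable change, report it at face value as the 30-minute result in this medium.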